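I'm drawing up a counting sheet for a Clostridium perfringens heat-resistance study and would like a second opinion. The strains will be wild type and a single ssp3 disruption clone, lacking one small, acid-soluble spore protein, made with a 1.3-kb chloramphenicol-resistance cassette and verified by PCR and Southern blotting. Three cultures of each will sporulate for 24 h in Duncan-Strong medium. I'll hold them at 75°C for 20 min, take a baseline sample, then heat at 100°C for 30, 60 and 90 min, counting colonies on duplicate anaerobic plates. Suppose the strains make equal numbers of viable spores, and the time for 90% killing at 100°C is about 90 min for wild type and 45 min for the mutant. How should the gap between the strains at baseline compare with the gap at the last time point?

There should be essentially no gap at baseline and about a tenfold gap, favouring wild type, at 90 min.

The 75°C step kills vegetative cells and heat-activates spores. Spores that take 45 to 90 min to lose one log at 100°C will suffer negligible killing in 20 min at 75°C, so equal viable spore yields should give equal baseline counts.

Assuming log-linear killing, wild-type survival at 30, 60 and 90 min will be about 46%, 22% and 10%, against 22%, 4.6% and 1% for the mutant. The gap therefore grows from roughly twofold to fivefold to tenfold.

With a single clone, an unrelated mutation or an effect of the cassette on neighbouring genes could contribute to the sensitivity. That bears on assigning the cause to ssp3, which complementation would address, but the counts follow from the killing times whatever their cause. Set up the sheet with matching baseline dilutions, and at 90 min plate the mutant one tenfold dilution less than wild type.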